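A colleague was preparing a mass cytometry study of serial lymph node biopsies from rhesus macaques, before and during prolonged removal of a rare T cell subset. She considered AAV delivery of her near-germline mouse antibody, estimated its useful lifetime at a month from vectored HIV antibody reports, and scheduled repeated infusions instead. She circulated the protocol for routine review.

She dismissed AAV too early. Those HIV antibodies carry exceptional mutation loads, which correlate with anti-drug responses, while mouse variable domains can support months of depletion. She should first try hers, ungrafted, on tagged rhesus IgG1-LS in a cassette with three miR-142 target sites. Seronegative animals should receive 3 × 10^12 genome copies/kg of intramuscular AAV9 and no immunosuppressants. An anti-tag channel will expose coated survivors. Because generality beyond one antibody is unproven, she should track serum antibody, anti-drug antibodies, and cell recovery together before choosing a delivery route.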